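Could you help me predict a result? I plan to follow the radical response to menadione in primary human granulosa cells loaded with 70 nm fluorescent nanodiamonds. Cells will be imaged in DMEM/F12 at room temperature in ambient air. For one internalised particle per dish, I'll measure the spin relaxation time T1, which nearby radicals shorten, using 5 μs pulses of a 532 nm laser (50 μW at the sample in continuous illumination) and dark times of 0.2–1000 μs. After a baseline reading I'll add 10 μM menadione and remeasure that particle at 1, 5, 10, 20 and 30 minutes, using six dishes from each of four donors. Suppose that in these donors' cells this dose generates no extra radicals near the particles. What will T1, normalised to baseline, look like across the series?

If menadione adds no radicals near the particle, T1 should move only if something else changes its magnetic surroundings or the optical readout. Since each particle is compared with its own baseline, I am looking for something that drifts with time and could be mistaken for a drug response.

My first thought is the laser, which could generate radicals through flavins or alter the charge state of the nitrogen-vacancy centres. Although 50 μW is intense at a tight focus, it is pulsed, illuminates a tiny part of the cell and should heat the particle negligibly. The baseline also uses the same sequence, so any immediate optical effect largely divides out. A false response would need cumulative damage that shifts T1 by roughly tens of percent over a few readings, which seems unlikely at this power.

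I also wonder about the medium. Bicarbonate-buffered DMEM/F12 loses carbon dioxide in room air and becomes more alkaline, and nanodiamond T1 can respond to pH through surface charge. But this particle is inside a cell, coated with protein and probably in a vesicle whose pH is regulated. I would expect a local shift of perhaps a few tenths of a unit over half an hour, too little for a substantial T1 change.

Finally, the particle can move or rotate, changing the counts and the fitted decay. With tracking, that should mostly add scatter, without a shared direction across 24 dishes. The much larger differences between particles are removed by your normalisation.

I therefore expect normalised T1 to stay close to 1.0 at 1, 5, 10, 20 and 30 minutes, with no systematic decline. Individual readings may wander by roughly 10–30%, while the average should be flat within its uncertainty. A vehicle-only time course would confirm how small the drift is on your instrument.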